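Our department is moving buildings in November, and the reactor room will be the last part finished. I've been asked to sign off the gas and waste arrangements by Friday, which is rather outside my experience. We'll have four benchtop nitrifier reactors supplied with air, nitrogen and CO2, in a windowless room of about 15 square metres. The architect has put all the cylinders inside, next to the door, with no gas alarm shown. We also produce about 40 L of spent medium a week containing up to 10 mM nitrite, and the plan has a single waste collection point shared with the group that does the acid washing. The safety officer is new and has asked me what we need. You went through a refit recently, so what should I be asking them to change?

Ask for the cylinders to be moved out, gas alarms fitted, and nitrite waste separated from the acid. I wouldn't sign the plan as drawn.

- Put the cylinders in a ventilated external store, piped in with flow restrictors and shutoffs outside the door. One large nitrogen cylinder could take a room that size to about 16% oxygen, and CO2 is toxic well before oxygen runs low. If they must stay, use small, restrained cylinders in an extracted cabinet away from the exit.
- Fit both oxygen and CO2 sensors, with the latter mounted low and alarms inside and outside. Typical settings are 19.5% oxygen, and 0.5% CO2 for warning and 1.5% for evacuation.
- Specify continuous mechanical ventilation, typically 6 to 12 air changes an hour, with reactor exhausts led to the extract and automatic gas shutoff on alarm or fan failure.
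- Give the nitrite its own labelled containers, spill tray and collection point, with no shared drain, because acid releases toxic nitrogen oxides from it. Keep it neutral or slightly alkaline, and use a waste contractor unless drain disposal is approved in writing.

Have the safety officer obtain a worst-case leak calculation from the gas supplier or building engineer. If that can't happen by Friday, send these as written conditions for approval, including tested alarms and ventilation before any gas is connected.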